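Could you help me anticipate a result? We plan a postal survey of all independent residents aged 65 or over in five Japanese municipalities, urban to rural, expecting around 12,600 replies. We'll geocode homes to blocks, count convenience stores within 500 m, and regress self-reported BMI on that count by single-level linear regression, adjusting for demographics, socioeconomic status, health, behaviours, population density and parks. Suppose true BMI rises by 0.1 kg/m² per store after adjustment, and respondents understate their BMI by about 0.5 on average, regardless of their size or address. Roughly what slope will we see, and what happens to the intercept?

Understatement that is unrelated to size or address subtracts the same average amount at every store count, lowering the fitted line without tilting it. Individual variation in reporting only adds noise.

Neighbours may have similar BMIs, which would make your single-level standard errors too small, so use area-clustered ones for intervals. That correlation does not itself bias the coefficient, though, and here the adjusted association is real by assumption.

You should see a slope of about 0.1 kg/m² per store, give or take sampling error, with an intercept about 0.5 kg/m² lower than measured BMI would give.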